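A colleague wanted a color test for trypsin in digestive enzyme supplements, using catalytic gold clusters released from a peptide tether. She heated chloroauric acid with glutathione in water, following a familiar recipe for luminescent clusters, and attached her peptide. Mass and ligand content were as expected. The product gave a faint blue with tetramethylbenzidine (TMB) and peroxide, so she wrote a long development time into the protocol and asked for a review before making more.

The change that matters most is to grow the clusters at about pH 10. Her mixture sits near pH 2 on its own, and clusters formed there oxidize TMB at roughly one-thirtieth the rate. Her quality checks could not reveal this, because both products have similar mass and ligand content. Longer development also gives the blank more time to turn blue.

She should prepare the next 20 mL as follows.

1. Combine 14.72 mL of water with 2.00 mL of fresh 20 mM HAuCl₄, then quickly add 3.00 mL of 20 mM reduced glutathione.
2. Before any heating, add 280 µL of 1 M NaOH. Measure the pH and adjust it to about 10. Also prepare a small control without base.
3. Stir both at 500 rpm and 70 °C for 24 hours. Leave out borohydride and ethanol, which yield less active material.
4. Reserve some of each for the rate check. To the remaining crude alkaline batch, add the cysteine-terminated substrate peptide at about 0.5 mM and continue at 70 °C for 12 hours.
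5. Exchange each portion into phosphate-buffered saline three times on 10 kDa centrifugal filters (5,000 × g, 15 minutes), then filter at 0.22 µm. Cores should be near 1.7 nm.
6. Test the reserved portions at equal gold concentration in TMB with 1 M peroxide at about pH 3, since activity drops in neutral solution. Take the initial linear slope at 652 nm and subtract that of a cluster-free blank. Dilute if the trace bends early.

She should accept batches on this rate, however brightly they glow. If the advantage is small, she should recheck the synthesis pH and try several NaOH doses. Supporting evidence is thin, the mechanism is unproven, and pH 10 may not be the optimum. The finished trypsin test will probably improve less than the free clusters do, so it needs its own calibration.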